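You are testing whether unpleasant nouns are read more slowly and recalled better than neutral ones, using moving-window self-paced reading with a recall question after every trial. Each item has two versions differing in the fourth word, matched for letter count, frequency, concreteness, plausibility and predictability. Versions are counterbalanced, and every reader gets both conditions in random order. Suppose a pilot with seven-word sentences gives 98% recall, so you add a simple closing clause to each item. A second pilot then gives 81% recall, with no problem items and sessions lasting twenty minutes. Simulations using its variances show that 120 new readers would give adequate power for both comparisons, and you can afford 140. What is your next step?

Recall has dropped from 98% to 81%, which leaves room for an advantage in either direction, and your power estimate comes from the revised materials. The main thing to consider is whether the closing clause changed anything beyond difficulty.

It moves the end of the sentence, where readers pause to integrate what they have read. Since the noun is fourth, that pause now falls further from the noun and its spillover words, which helps you. The clause cannot alter the noun's predictability, because readers have not yet seen it. The dashes do reveal sentence length, but that is equal across versions.

The clause also adds meaning, and an ending could fit a neutral noun better than an unpleasant one. That could affect recall, though it comes too late to affect reading at the noun. With simple clauses and no problem items in the pilot, I see too little reason to norm everything again.

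Asking for recall after every trial encourages rehearsal and probably slows reading overall. It does so in both conditions, so it limits your conclusion to people reading in order to remember, without confounding the comparison. Repeated key pressing can push an effect onto the following word, which a predefined spillover region handles.

An unpleasant sentence may linger into the next trial, but random order spreads that over both conditions. Counterbalancing keeps sentence frames from favoring either noun type, and twenty minutes is unlikely to cause serious fatigue. Pilot variances are imprecise, although another small pilot would do little to sharpen them.

Run the main study with the materials as they stand, aiming for 120 usable new readers and keeping the other twenty places to replace exclusions. Before the first session, preregister the reading regions, recall scoring, exclusion rules and models that account for both readers and items. I am quite confident that this is a fair test of both predictions, though whether unpleasant nouns actually behave as you expect remains open.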